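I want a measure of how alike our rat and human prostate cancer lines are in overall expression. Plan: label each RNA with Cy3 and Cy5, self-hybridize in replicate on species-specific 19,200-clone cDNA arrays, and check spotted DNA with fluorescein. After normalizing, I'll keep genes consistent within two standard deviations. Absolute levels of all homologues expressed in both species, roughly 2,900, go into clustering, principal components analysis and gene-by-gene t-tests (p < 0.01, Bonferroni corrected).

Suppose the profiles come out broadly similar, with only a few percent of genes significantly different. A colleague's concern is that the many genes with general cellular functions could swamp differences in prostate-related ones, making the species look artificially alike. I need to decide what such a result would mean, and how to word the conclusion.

The obvious reading is that the rat and human lines have broadly similar expression across the genes they share.

Could genes with general functions make that similarity artificial? They will contribute heavily to clustering and principal components, and could outweigh a small prostate-related subset. That would undermine a claim that the lines share androgen signalling or other prostate-specific behaviour. However, my question concerns overall expression, and those genes are a real part of it. Each gene also gets its own t-test, so similar genes cannot average away another's difference. Including them does tighten the Bonferroni threshold, to about 3.4 × 10⁻⁶, so the few percent counts only the clearest differences. The evidence for similarity comes from the agreement between the profiles themselves.

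The straightforward reading holds, and the general-function genes should stay in. I would write: “Across approximately 2,900 homologues expressed in both species, the rat and human prostate cancer lines showed broadly similar expression profiles, with a few percent of genes differing significantly after Bonferroni correction.”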